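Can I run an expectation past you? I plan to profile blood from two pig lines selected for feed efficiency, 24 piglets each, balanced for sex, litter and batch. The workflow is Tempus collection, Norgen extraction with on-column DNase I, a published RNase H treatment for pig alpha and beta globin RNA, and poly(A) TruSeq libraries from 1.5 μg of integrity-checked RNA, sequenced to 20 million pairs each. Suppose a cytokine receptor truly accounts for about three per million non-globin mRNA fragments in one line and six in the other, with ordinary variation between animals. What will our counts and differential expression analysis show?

Three and six fragments per million correspond to 60 and 120 counts if all 20 million pairs are informative. Allowing for mapping and assignment losses gives roughly 40 and 80 per animal.

Residual globin could reduce that yield. However, the treatment targets both pig alpha and beta transcripts, and cleavage separates most of their sequence from the poly(A) tail before selection. A modest remainder is likely. Even if globin still occupied half the library, about 20 and 40 counts would remain, which is ample with 24 animals per line.

Another question is whether processing losses cancel between lines. The lines could differ in reticulocyte content and hence residual globin, but erasing a twofold difference would require one to lose half its informative depth relative to the other without correction. Excluding globin and using TMM or median-ratio normalization removes that compositional effect. Any mild degradation during treatment would favour 3′ ends, but the same transcript is being compared across balanced batches, so that bias should largely cancel.

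The receptor should be readily detected, averaging roughly 40 versus 80 counts, with an estimated log2 fold change near one. Assuming a biological coefficient of variation of 30 to 40 percent, the standard error is roughly 0.15 to 0.2 log2 units. The estimate should usually fall between about 1.6-fold and 2.5-fold and is very likely to remain significant after false discovery correction.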